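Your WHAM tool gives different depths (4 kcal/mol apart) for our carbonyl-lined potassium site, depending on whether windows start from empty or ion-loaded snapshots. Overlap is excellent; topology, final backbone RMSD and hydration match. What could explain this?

Most likely, the two sets are trapped in different carbonyl orientations. In an empty site, a carbonyl can turn away and stay there throughout a window, whereas loaded snapshots start ready to bind. RMSD barely registers this, and WHAM can't detect it from overlap along the ion coordinate, so neither depth is reliable yet.

Compare the site's phi/psi angles and the number of carbonyl oxygens within about 3.5 Å of potassium in matching windows. If they differ, restrain the suspect dihedral to its loaded value in both sets, re-equilibrate and rerun those windows. Closing the gap would support the diagnosis. For the real depth, use that dihedral as a second umbrella coordinate, or use Hamiltonian replica exchange if several residues move. Simply pooling the sets would weight the states by how you seeded them.

Compare side-chain rotamers too, including residues contributing only a carbonyl, since a side chain pointing away from the ion may still shift the coordinating backbone. If one differs between sets, compute a separate ion profile with each rotamer restrained, then torsional profiles with the site empty and loaded to weight them.

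If the carbonyls match, also check neighboring ion positions. Different occupancy next door calls for a two-ion map or the same controlled occupancy in both sets.

Before spending compute, confirm that both analyses use the same bulk reference, temperature and force constant convention, and tighten the WHAM tolerance. Running MBAR on the same data will check the tool itself. I'd trust the result once both starting conditions agree within about 1 kcal/mol, with repeated transitions in both directions.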